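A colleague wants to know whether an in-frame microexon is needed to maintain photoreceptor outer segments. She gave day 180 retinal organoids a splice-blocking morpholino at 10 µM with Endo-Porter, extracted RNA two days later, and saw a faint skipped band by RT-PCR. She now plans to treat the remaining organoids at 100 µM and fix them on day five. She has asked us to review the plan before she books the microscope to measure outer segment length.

Move the imaging to week four or later, and stay near 10 µM. In mature organoids, skipping can build for weeks, so a faint band on day two says little about the oligo. One low dose may reach roughly a third of transcripts in a month, and weekly doses over half. Toxicity tends to rise from about 25 µM. Her plan could therefore show outer segments damaged by the treatment, or miss a real effect that takes weeks to develop.

I would revise it as follows.

1. Rank acceptor-site and donor-site oligos in a short concentration series. High concentrations may be needed to tell them apart, but use those only for ranking.
2. Set the working concentration by lactate dehydrogenase release, accepting weak early skipping.
3. Run single-dose and weekly-dose groups for at least four weeks, each with age-matched organoids given control oligo on the same schedule. Log medium changes, which determine how long a dose stays available.
4. Harvest weekly and calculate percent skipping as 100 × skipped / (skipped + full-length). If it is too low, add weeks or doses before raising the concentration. If the final value is highest, the peak has not been located.
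5. Confirm by quantitative PCR for the exon-containing transcript. Its percentage loss should roughly match skipping, provided baseline inclusion is nearly complete and total transcript is unchanged.
6. Measure outer segments at the late harvest, together with total transcript and protein. Even an in-frame skip can lower protein without lowering mRNA, so compare with a knockdown of all isoforms before attributing shortening to the exon itself.

The evidence for this timing is narrow and does not extend past a month. Her weekly RNA samples will show whether this exon follows it.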